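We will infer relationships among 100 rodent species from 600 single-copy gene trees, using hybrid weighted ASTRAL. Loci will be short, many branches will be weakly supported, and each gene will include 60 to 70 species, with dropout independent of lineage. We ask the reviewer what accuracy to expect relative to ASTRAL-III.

**Review:** The inputs are incomplete, and a method's advantage can depend on how much is absent and where. For hybrid weighted ASTRAL, the known trouble comes with scattered absences of around 80%, where it can inexplicably fall behind ASTRAL-III, or with loci restricted to clades. Either would put the proposed relationships at greater risk of error.

Here only 30–40% of species are missing per gene, and the losses ignore ancestry. That is comfortably inside the 20–60% range where weighted methods lead. The authors can reasonably expect a more accurate tree than ASTRAL-III would give, although they should not promise a particular margin. I recommend proceeding with the standard setup, retaining weak branches and using aBayes supports rescaled as (3s − 1)/2.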